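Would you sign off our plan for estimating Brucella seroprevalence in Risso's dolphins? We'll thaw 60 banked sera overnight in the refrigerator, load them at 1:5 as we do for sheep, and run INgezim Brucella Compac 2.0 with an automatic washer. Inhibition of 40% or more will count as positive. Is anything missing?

The words I stopped at were "as we do for sheep". You are changing the source of the sample while keeping its concentration, in a test where less signal means more antibody. Such a test also responds to whatever else in the new material hampers binding.

Concentrated dolphin serum probably contributes nonspecific or cross-reactive blocking. At 1:5, something approaching a quarter of unexposed dolphins score positive with this kit, so expect your prevalence to come out too high. Even 1:10 leaves about 7%.

Please change the loading to 5 µL serum and 95 µL diluent, giving 1:20, and keep your 40% threshold. That gets rid of the false positives while still catching culture-confirmed cases. Don't dilute further for safety, because 1:40 starts to miss them. Label 1:20 provisional, and check it against known-negative and culture-positive Risso's sera if you can obtain them.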